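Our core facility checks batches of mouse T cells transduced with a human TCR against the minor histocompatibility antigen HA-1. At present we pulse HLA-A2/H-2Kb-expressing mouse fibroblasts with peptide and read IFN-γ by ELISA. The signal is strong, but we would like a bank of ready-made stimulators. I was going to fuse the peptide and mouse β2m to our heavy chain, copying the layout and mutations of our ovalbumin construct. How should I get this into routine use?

The customary single-chain trimer, with the host's β2m and either Y84A or a Y84C disulfide trap, may give you blank plates. On an HLA-A2/H-2Kb heavy chain, both mouse β2m versions can fail to activate T cells that respond well to pulsed peptide. You could end up discarding good batches.

1. Switch to human β2m, leave Y84 alone and add H74L, counting from the mature heavy chain.
2. Encode the human β2m leader directly before HA-1. Follow with 15 glycine-serine residues without cysteine, mature human β2m, 20 glycine-serine residues and the chimera with its membrane anchor.
3. Prepare an irrelevant-peptide version and stain both fibroblast lines for human β2m.
4. Test a trusted T-cell batch on both, beside your pulsed cells. Run neat supernatant as well as dilutions so that you can see a weak response.
5. Bank the cells only when release is clearly HA-1-specific.

This is the best-supported starting point, though it may not carry over to every epitope. Nobody knows whether the β2m or the groove changes matter more, so test them individually if the pilot fails.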